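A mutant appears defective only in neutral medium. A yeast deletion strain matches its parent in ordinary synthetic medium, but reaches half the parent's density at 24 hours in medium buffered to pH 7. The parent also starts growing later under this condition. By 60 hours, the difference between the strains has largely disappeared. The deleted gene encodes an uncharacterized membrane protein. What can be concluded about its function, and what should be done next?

The deletion appears to delay growth in this medium, but that doesn't establish a function. Slower adaptation to pH 7 is plausible, although catching up could simply mean that the parent plateaued first or the medium acidified. The parent's delay could also reflect buffer stress.

- Record full growth curves and pH from matched exponential precultures, using three independent isolates, to separate lag from growth rate.
- Compare MOPS at pH 7, MES at pH 5.5 and a salt-matched control to distinguish pH from buffer effects. Even 35 mM citrate-phosphate can prolong lag at pH 7, so if that is your buffer, try half that concentration, with 2.5 g/L each of ammonium sulfate and urea to limit drift.
- Try extra iron and copper, which become limiting near neutrality, especially with citrate or phosphate buffers.
- Restore the gene to confirm that it is responsible.
- Regrow the 60-hour cells in fresh pH 7 medium. A vanished defect suggests adaptation or suppressors.

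If a pH-specific defect is complemented, localize the protein and compare with rim101 and vma mutants.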